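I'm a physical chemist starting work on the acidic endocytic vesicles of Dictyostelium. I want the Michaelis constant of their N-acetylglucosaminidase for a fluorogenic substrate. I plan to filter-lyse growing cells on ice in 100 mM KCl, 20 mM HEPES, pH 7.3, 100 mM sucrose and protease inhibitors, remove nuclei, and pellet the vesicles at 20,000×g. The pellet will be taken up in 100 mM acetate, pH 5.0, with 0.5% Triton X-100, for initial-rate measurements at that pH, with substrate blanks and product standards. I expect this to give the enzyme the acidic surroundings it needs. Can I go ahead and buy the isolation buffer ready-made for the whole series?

The enzyme starts as a soluble protein inside the vesicles. Any vesicles broken by filtration will lose it to the supernatant, and others will be discarded with the nuclei. These losses lower the maximum rate, but the Michaelis constant does not depend on how much enzyme is recovered. The vesicles may also lose their acidity in the pH 7.3 buffer, but a short, cold exposure with protease inhibitors is unlikely to damage this fairly robust hydrolase. Nothing so far counts against the isolation buffer.

On resuspension, the small amount of HEPES carried over is overwhelmed by 100 mM acetate. Triton opens the membranes, so the enzyme experiences pH 5.0 and substrate entry no longer limits the rate. If the product is methylumbelliferone, it will fluoresce weakly at that pH, but standards in the same mixture account for this, and the blanks cover spontaneous hydrolysis.

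The freed enzyme, however, can now bind something other than substrate. Its active site recognizes the acetamido group of the sugar, and acetate is a competitive inhibitor of a number of enzymes in this family. At 100 mM, the buffer could occupy an appreciable share of the sites. The result would be a perfectly good hyperbola with an inflated Michaelis constant, which neither blanks nor product standards would reveal. This is a credible risk, although its size for the Dictyostelium enzyme is uncertain.

The isolation buffer can therefore be bought for the whole series with good confidence, since the remaining doubt concerns only the assay buffer. The one precaution is to split the first preparation and compare substrate curves in acetate and in citrate phosphate, both at pH 5.0 and similar ionic strength. If acetate gives the higher constant, the series should be assayed in citrate phosphate.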